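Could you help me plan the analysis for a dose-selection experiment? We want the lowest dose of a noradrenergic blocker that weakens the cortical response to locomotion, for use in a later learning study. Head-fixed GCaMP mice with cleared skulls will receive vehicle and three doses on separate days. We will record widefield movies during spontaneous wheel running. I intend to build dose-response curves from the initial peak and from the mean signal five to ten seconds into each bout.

Add GFP-only mice and give them the entire dosing schedule. Through cleared skull, calcium-insensitive GFP shows a quick rise at running onset followed by a slow decline, so both of your measurements include something other than calcium. Drugs can alter this artifact, which means that a convincing dose-response curve could lead you to the wrong dose.

1. Settle the preparation first. Use glass windows if possible, because they largely remove the fast artifact. Expect the slow decline to affect your later measurement either way.

2. Start with two or three GFP-only mice that match the GCaMP mice in surgery, expression pattern and optics.

3. Give them vehicle and every dose, with the same delay before imaging. Controls given only vehicle cannot reveal what the drug does to the artifact.

4. Compare bouts of similar speed and duration across groups and doses, since the blocker may also change how the mice run.

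5. Apply identical baselines, region boundaries and corrections to all animals. Plot onset averages for each region and dose, both before and after correction.

6. For the early peak and the late mean separately, calculate the drug value minus the vehicle value in each mouse. Plot the GFP and GCaMP dose curves together. Do not treat the gap between them as an exact calcium measurement, because the groups differ in brightness and background.

7. If the corrected GFP responses and their changes with dose are much smaller than those of GCaMP, keep your pipeline. If they are comparable in either period, set that measurement aside. Your first remedy to try is a correction fitted to GFP data, which must then work in held-out GFP mice at each dose.

8. Choose the lowest dose whose effect on GCaMP clearly exceeds its effect on GFP. If none qualifies, select the dose using firing recorded with electrodes.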